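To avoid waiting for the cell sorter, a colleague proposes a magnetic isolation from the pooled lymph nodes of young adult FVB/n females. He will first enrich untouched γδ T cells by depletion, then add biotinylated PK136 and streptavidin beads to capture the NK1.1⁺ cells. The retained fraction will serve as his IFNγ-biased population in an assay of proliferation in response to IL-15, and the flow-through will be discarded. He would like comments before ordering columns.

Capturing NK1.1⁺ cells is a familiar way to enrich IFNγ-biased γδ T cells, but here it would probably send many of the desired cells into the waste. PK136 preferentially labels the CD27⁺, IFNγ-biased subset in C57BL/6J lymph nodes. In FVB/n nodes, it preferentially labels the CD27⁻, IL-17-biased subset. A magnet depends on the same antibody binding as a sorter, so changing instruments offers no escape. The molecular explanation is unresolved, and the pattern is known from a single colony, which makes his own animals worth checking.

I recommend the following revision.

1. Pool enough nodes for an analytical flow experiment, and prepare C57BL/6J nodes in parallel.
2. Divide each suspension. Incubate one portion with PMA, ionomycin and brefeldin A for three hours. Leave the other unstimulated so that background and any movement of the markers can be seen.
3. Label for viability, CD3, TCRδ, NK1.1 and CD27, for which LG.3A10 in PE/Dazzle594 at 1:400 is suitable. Fix, permeabilize and label IFNγ and IL-17A in those same tubes.
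4. Define the positive populations with fluorescence-minus-one controls. If the C57BL/6J pattern appears backward, troubleshoot staining and gating before interpreting FVB/n.
5. Calculate the percentage making each cytokine among all live γδ T cells, among the NK1.1⁺ ones and among the CD27⁺ ones. A capture antibody qualifies only if its fraction exceeds the overall IFNγ percentage and falls below the overall IL-17A percentage.

This comparison identifies a useful marker without predicting how well a column will perform. Purity and recovery of IFNγ producers after CD27 selection are unproven in FVB/n, so he should save both fractions from his first run and stain a portion of each for cytokines.

If CD27 qualifies and NK1.1 does not, he should try anti-CD27 for the capture step and leave PK136 out of the isolation.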